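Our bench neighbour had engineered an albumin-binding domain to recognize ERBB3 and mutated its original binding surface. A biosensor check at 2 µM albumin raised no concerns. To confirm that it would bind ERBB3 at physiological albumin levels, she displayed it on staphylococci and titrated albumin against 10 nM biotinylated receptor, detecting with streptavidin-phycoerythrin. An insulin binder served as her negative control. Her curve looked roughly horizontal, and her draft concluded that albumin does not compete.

That conclusion is premature, because she does not know how an unhindered ERBB3 binder behaves here. High albumin can increase staining specifically on cells that bind target. Her insulin binder would miss this, and a horizontal curve could reflect enhancement offsetting partial competition. A check at 2 µM also cannot exclude weak albumin binding that matters at 600 µM.

The essential repair is to carry an unrelated ERBB3 binder through every point up to 600 µM. Neither this comparator nor the display tag should bind albumin. She should keep her negative control and add the parental scaffold to watch for nonspecific staining.

For each sample, she should compute S = (signal − background)/display level, followed by R = S(with albumin)/S(without albumin) and Q = R(candidate)/R(comparator). If Q stays around one, she can report retained ERBB3 binding. If the comparator climbs while her domain stays horizontal, Q drops and competition becomes plausible.

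The enhancement has been little studied and its cause is unknown. Q is an untested approximation that assumes both proteins gain proportionally, so she should aim for similar receptor occupancy and verify it with another comparator.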